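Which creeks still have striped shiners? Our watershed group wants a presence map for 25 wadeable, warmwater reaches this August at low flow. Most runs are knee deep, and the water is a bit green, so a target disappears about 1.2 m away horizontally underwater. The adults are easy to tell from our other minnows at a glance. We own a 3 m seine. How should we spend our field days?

Best answer: Snorkel them. For open-water minnows, snorkeling often gives two to three times the detections of a small seine, and it can stay ahead near 1 m visibility. Haze lowers seine detection too, while added depth, up to about 0.4 m, helps only the snorkeler. In good daylight, move upstream at about 2 m per minute through 100 to 200 m, covering all wadeable habitat. Visit each reach at least twice. The evidence covers few species, so check your shiners at several reaches by snorkeling first and then seining.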